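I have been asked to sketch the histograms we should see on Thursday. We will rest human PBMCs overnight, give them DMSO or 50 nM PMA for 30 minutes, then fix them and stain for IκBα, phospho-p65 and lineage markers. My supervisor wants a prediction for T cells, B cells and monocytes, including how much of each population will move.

I will draw essentially all T cells and B cells responding, with IκBα moving left and phospho-p65 moving right of their own DMSO peaks. Cytokine protocols tempt me to leave many T cells unshifted because we have no ionomycin. However, protein kinase C can drive IκB kinase without that added calcium signal, so PMA is sufficient here. For monocytes, I will draw no robust shift.

A peak that moves as a whole may still overlap DMSO. These expectations rest on few donors, so I will check the shift sizes in a pilot.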